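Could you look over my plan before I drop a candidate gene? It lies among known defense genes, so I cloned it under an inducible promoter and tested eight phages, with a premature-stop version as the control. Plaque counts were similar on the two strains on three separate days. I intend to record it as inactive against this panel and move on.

Keep the gene until you have measured how well all eight phages multiply in liquid. Infections that yield fewer progeny may still make plaques, so repeated plating can consistently miss real protection. For now, record "no reduction in plating efficiency."

Induce both strains identically, confirm that they grow equally fast, and match their densities in exponential phase. Add 0.001 to 0.01 phage per cell, and put the same dose into cell-free medium as your input. Shake for roughly three hours, using a pilot to find a time when the control has amplified at least a hundredfold and is still rising. Remove the cells and titer on one permissive strain lacking the defense.

Divide each final titer by the input to get R. Log protection is log10(R of stop control / R of candidate), averaged over at least three biological replicates and reported with its uncertainty.

A reproducibly lower yield supports defense in liquid despite normal plaques. How often plating misses defense entirely is unknown. If both of your assays are negative, write "no defense detected."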